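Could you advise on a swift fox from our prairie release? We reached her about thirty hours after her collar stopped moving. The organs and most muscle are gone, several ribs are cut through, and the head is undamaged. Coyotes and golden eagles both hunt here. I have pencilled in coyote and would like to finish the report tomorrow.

Open her mouth before you skin anything. A fox seized by an eagle may bite back, and the feathers can outlast the wounds. Note whether the jaws were shut, photograph any feathers in place, and send them dry for identification. Then swab wounds and look beneath the nape and shoulder skin for talon punctures that bled, which would establish an eagle kill. Eagles can sever ribs and leave skulls whole, so neither finding establishes coyote. Eagle feathers inside, without signs of another killer, justify only "probable eagle", as this sign is little tested. Check against tracks. An empty mouth excludes nothing.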